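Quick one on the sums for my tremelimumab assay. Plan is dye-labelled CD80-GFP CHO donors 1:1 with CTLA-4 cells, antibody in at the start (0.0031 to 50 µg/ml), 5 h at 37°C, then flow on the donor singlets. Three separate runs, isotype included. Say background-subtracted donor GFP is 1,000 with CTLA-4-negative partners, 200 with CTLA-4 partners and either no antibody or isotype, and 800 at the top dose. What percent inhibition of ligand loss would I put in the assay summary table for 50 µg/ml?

The signal starts as CD80-GFP on the donor. CTLA-4 captures it and carries it into the partner cell, where the GFP is quenched and degraded. That later fate does not affect the sum, because only what remains in the donor is measured. Uncaptured ligand, including any intracellular pool, stays behind in the residual 200.

Donor GFP can also change through synthesis, turnover and division over five hours. The CTLA-4-negative co-culture shares that baseline behaviour, so 1,000 is the appropriate reference for no CTLA-4-dependent loss. The isotype matching the no-antibody value argues against a nonspecific antibody effect.

At the cytometer, GFP-bearing partners could be mistaken for donors, or donors held in conjugates could be left out. The dye and singlet gates deal with the first. The second would need to remove a large, unrepresentative share of donors to shift the answer much, which is unlikely after normal resuspension.

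Uninhibited loss is therefore 1,000 − 200 = 800, and loss at the top dose is 1,000 − 800 = 200. Inhibition is 100 × (800 − 200)/800, so the table entry is 75% inhibition of ligand loss at 50 µg/ml. It should be calculated against each run's own controls and reported as the mean of the three runs.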